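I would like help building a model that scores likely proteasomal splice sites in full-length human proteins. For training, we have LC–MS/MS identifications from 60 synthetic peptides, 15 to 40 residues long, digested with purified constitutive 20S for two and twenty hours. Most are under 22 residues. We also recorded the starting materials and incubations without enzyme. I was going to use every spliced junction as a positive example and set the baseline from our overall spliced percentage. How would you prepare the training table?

Build both the training set and the baseline from internal products. Your short substrates are dominated by products carrying a synthetic end, and about half of those are typically spliced, compared with roughly 13% of the others. End fragments probably splice readily because a single cut releases them. Those ends are arbitrary, so a pooled model would partly learn where your peptides happened to stop. It would also overpredict splicing in proteins, since the share tends to decline with length despite the extra possible pairings.

First, clean the labels. Take the two-hour data to limit product re-entry and subtract the enzyme-free identifications. Then search the starting materials for deletions and other synthesis errors, and remove every product sharing a junction with one. The proteasome can trim these impurities into false positives that never appear in a blank. Verify influential junctions with independently synthesized substrate.

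Second, mark a product as terminal when any part of it, including either splice partner, contains the substrate's first or last residue. The remainder are internal. Keep ambiguous mappings flagged and out of training.

Third, tabulate each substrate's terminal fraction of unique products, w, and its terminal and internal spliced fractions, T and I. The pooled share equals wT + (1 − w)I. Use I as your approximate protein baseline.

Fourth, graph these quantities against length, bootstrapping whole substrates for intervals. Only w should change much. If T or I drifts, estimate it by length and take the baseline from your longest substrates.

Finally, fit site preferences to the internal set. Expect to lose about 70% of your positives, and replace them by ordering long substrates, piloting a few to estimate w.

Internal products are only an approximation to protein degradation, so test the model on an intact protein digest. Its scores will not estimate product amounts or HLA presentation.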